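An animal cell can swell by a tenth or more as it prepares to divide. Weigh it in liquid just then and it may appear to be manufacturing material unusually fast. The extra gain can belong to the swelling, possibly to incoming ions, rather than to anything newly made.

Chemists face a similar puzzle when they burn a polyamine coating off carbon nanotubes and call the lost weight coating. Some tubes probably burn with it, at temperatures they would survive uncoated. Both totals collect a stowaway, which a comparison with the resting or untreated state fails to remove.

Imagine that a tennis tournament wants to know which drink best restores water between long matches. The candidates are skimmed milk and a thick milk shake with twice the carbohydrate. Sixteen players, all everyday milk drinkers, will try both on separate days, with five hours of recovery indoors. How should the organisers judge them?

The easy score is water drunk minus urine passed. Its stowaway is water that goes through the gut unabsorbed. Having everyone try both drinks won't remove it, because the shake can bring more of it along, and so win undeservedly.

What physiology adds is that concentrated milk drinks can be poorly absorbed after hard exercise, even by people with no known lactose intolerance. The extra stool can cancel or reverse a urine advantage. Happily, it is easier to isolate than a cell's ions. The organisers should match the water supplied, weigh stool separately after each drink, and count 75–90% of its mass as another loss beside urine, sweat and breath. If the winner changes within that range, they should declare the contest unresolved.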